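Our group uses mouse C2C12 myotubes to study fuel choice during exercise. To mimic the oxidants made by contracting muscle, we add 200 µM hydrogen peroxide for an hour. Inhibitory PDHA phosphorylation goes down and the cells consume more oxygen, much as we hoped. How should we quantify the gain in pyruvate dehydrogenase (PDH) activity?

Your exercise mimic is an oxidant, so PDH activity may well have fallen. Reversible oxidation of three DLAT cysteines can restrain the complex despite PDHA dephosphorylation, and burning glutamine can account for the added oxygen demand.

Prepare mitochondria from treated and untreated myotubes, including phosphatase inhibitors and omitting reductants, which could reverse the inhibition. Compare directly assayed PDH rates per milligram of protein. Then see whether a glutaminase inhibitor abolishes the respiratory rise. The evidence comes mainly from human lines and differs between labs, so verify the direction in your mouse cells.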